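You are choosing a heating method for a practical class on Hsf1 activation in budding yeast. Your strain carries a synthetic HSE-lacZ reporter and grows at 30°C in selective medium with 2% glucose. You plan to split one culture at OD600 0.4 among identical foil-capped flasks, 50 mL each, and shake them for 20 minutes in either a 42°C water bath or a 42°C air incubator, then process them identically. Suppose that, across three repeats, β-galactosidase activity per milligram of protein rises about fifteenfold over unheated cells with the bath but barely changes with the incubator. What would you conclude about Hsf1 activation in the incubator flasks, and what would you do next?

The relevant variable is the temperature of the cells, which need not equal the equipment setting. Warming 50 mL of medium by 12 degrees requires about 2,500 joules, plus a little for the glass. Agitated water delivers this within a few minutes, whereas air transfers heat far more slowly.

Take a combined heat capacity of 270 joules per kelvin, an effective area of 0.01 square metres and an air transfer coefficient of 10 to 25 watts per square metre per kelvin. The time constant is then about 18 to 45 minutes. After 20 minutes, the culture would have reached only about 34 to 38°C, having spent much of the exposure cooler. The treatments therefore probably delivered very different heat doses.

Reporter activity also requires transcription, translation and folding, so severe heat can activate Hsf1 while yielding little enzyme. That explanation fits poorly here, since the bath cells should have been hotter for longer and still gave fifteenfold induction. Splitting one culture controls for glucose and growth phase, foil limits evaporative cooling, and three repeats make a processing accident unlikely.

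A flat reporter reading nevertheless cannot establish that Hsf1 stayed inactive. Activation beginning in the last few minutes would leave little time for enzyme to accumulate. Resolving that possibility is unnecessary for choosing a classroom method, because one already works reproducibly.

The incubator flasks most likely warmed too slowly to produce much Hsf1-driven expression within 20 minutes, although weak or late activation remains possible. Confidence in this explanation is high, but the temperatures are estimated. Use the shaking 42°C water bath for the class, and record the liquid temperature in a matched dummy flask under each method to document the difference.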